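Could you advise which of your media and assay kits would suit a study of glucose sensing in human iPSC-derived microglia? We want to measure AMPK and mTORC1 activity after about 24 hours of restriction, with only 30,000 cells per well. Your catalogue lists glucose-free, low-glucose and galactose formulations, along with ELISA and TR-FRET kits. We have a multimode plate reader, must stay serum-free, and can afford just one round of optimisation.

I'd choose the glucose-free medium, adding glucose back yourself, and TR-FRET kits for phospho-AMPK Thr172 and phospho-S6K Thr389. TR-FRET typically needs only about 16 µL of lysate, so one well can supply several readouts. Check that your reader supports the kit's wavelengths and time-resolved detection. Otherwise, use ELISA, allowing one well per target. Galactose is better for testing mitochondrial dependence than glucose sensing: if your microglia respire well in it, AMPK could stay off and mTORC1 on, hiding the response you want to measure.

For your one optimisation round:

1. Keep your usual serum-free supplements and cytokines, including IL-34 and M-CSF. Check supplements for glucose and galactose (B-27 contains galactose), and hold insulin, glutamine and pyruvate constant.
2. In a 96-well plate, rinse gently and compare your usual glucose concentration with 2.5, 1, 0.2 and 0 mM in triplicate. Sample at 2 and 24 hours, since AMPK activation can fade.
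3. Include one-hour controls with 250 nM Torin 1 to suppress mTORC1 and 1 µM MK-8722 to activate AMPK.
4. Aspirate and lyse immediately in 50 µL with phosphatase inhibitors, as washing can activate AMPK. Test a twofold dilution for linearity.
5. Use parallel wells for viability and total AMPK and S6K, so cell loss isn't mistaken for inhibition.

Take forward the lowest glucose level that preserves viability. Freeze spare lysate too: if phospho-S6K is faint, you can try the more abundant phospho-S6 Ser240/244 without another differentiation.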